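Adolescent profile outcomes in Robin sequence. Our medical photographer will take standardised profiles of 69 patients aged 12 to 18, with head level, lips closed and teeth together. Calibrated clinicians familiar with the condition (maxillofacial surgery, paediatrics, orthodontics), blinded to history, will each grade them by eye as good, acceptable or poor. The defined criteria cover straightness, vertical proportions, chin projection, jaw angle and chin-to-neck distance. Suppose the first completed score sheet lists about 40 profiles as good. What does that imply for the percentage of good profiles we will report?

Forty of 69 is about 58%, but that is one clinician's count. It predicts the final figure only if the others draw the boundary between good and acceptable in much the same place.

Standardised photographs and blinding do not ensure that. Criteria and calibration help, but each rater must still combine five continuous features into one grade by eye. Many adolescents with Robin sequence are likely to have a mildly retruded chin, close to that boundary, and a surgeon, an orthodontist and a paediatrician may weigh it differently. As an illustration, moving just ten borderline profiles either way would give 43% or 72%, changing the message from a minority doing well to a clear majority. A strict or lenient threshold applies across the whole sheet, so it does not average out over patients.

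We will therefore collect all sheets independently before any discussion, and report each rater's percentage, the range and a weighted kappa. The rule for combining grades, such as each patient's median grade, should be fixed before the remaining sheets are seen. An ordinary binomial confidence interval will not capture the effect of choosing different raters.

For now, the sheet implies only that one clinician rated about 58% as good. The panel's percentage could be substantially higher or lower, and cannot be stated until the other scores are in.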